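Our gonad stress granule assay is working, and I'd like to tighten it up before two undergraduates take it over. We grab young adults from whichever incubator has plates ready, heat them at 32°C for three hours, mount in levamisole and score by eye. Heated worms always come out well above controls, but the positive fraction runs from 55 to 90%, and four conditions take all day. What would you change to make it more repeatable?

Fix the rearing temperature first. Worms from different incubators differ in heat response and age, which is my best bet for your spread. Rearing at 24 to 25°C can suppress large granules in the gonad core even while oocytes still respond.

- Keep stocks at 20°C for at least two generations, and pick L4s 24 hours before each assay.
- Heat sealed plates in a 32°C water bath, since air warms them slowly and unevenly.
- Start conditions 20 minutes apart so all four finish in about half a day.
- Image within ten minutes of mounting, because granules change on the slide, and score later.
- Score core and oocytes separately in 30 animals per condition from coded images against reference pictures, always including heated and unheated controls.

Before handing over, have both students score the same 30 images, aiming for 90% agreement.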